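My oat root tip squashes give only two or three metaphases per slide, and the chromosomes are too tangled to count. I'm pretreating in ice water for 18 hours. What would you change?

I would first lengthen the ice water treatment to 24 hours, since tangled oat chromosomes are usually undercondensed. Compare 24, 28 and 32 hours on one batch, with the vials buried in melting ice in the fridge so that they stay at 0 to 1 °C.

The low metaphase count probably also reflects slow root growth. Chill imbibed seed at 4 °C for two or three days to even out germination, then grow it at 22 to 25 °C on damp paper. Cut vigorous roots at 1 to 2 cm, straight into prechilled water.

Fix overnight in fresh 3:1 ethanol and acetic acid, hydrolyse in 1 M HCl at 60 °C for about ten minutes, and stain with Feulgen. Remove the cap and squash only the next millimetre in 45% acetic acid. Tap the cells apart, warm gently, then press hard without letting the coverslip slide. If chromosomes are short but still piled up, use less tissue or soften it with cellulase and pectinase.

If they stay long, switch to 0.05% colchicine for three to four hours at room temperature, handling it with gloves as it is very toxic. If few cells are dividing at any stage, try fresher seed. Aim for five intact cells per plant giving the same count, normally 42 in common oat.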